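Manganese-enhanced MRI is meant to reveal where a brain region sends its connections. After a tiny injection into mouse cortex, some targets brighten within hours but fade by the next day, probably because clearance overtakes supply. A late scan understates them.

Receptor recordings also depend on timing. The insecticide lotilaner, arriving with dilute GABA, initially boosts current through fly GABA receptors and only afterwards inhibits it, possibly by moving between sites. In both cases, the later state misrepresents the earlier one.

Exercise.

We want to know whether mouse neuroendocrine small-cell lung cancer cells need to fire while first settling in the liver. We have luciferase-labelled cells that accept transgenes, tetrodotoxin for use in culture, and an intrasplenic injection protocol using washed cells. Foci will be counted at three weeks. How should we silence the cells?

Solution. Silencing applied in the dish would end long before counting, leaving time for reversal. Like the late scan or later current, the count would reflect what followed. Indeed, a day of tetrodotoxin followed by washout increases liver burden, probably through compensatory hyperactivity, so firing would appear protective.

Measuring sooner cannot fix this, because the cells would still settle unblocked. Maintain inhibition instead. Express the chloride channel PSAM4-GlyR, confirm that its ligand uPSEM817 suppresses firing, and dose from injection onward. Pilot 0.3 mg/kg intraperitoneally, a dose borrowed from outgrowth experiments. Include channel-free and vehicle controls, and shorten dosing gaps if activity overshoots on withdrawal.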